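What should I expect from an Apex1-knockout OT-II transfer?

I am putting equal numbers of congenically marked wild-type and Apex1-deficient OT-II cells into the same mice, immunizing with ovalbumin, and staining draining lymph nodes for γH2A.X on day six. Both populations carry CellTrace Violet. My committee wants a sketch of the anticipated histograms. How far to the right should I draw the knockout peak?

Draw it to the left. Healthy responding T cells stain brightly, because γH2A.X follows active replication and repair signaling. Without Apex1, abasic sites go largely uncut, divisions fall and apoptosis rises, so expect less signal despite more lesions.

Calculate knockout intensity over wild-type intensity per mouse, predicting less than one, and repeat within matching CellTrace and DNA-content gates. Demonstrate the lesions with an aldehyde-reactive probe on sorted cells, and death with annexin V. The evidence is modest and inconsistent across groups, so verify the direction in your first cohort.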